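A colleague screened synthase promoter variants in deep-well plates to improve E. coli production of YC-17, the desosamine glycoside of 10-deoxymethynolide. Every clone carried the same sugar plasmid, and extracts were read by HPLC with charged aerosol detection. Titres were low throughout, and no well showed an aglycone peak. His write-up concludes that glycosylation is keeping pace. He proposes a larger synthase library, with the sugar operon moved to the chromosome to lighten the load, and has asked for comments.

The plate lacks the control needed for that conclusion. Sugar genes can cut total polyketide output by more than an order of magnitude while the remainder is fully glycosylated. Every well would share that loss, so no detector could reveal it from these clones alone. I recommend the following order.

1. Add wells of a matched strain without sugar genes. In molar units, calculate R = (YC-17 + residual aglycone)/(control aglycone). Calibrate the compounds separately and verify recovery, because the amino sugar alters partitioning. If R is far below one, put sugar metabolism ahead of the library. The value 1/R indicates approximate headroom and does not predict the gain.

2. In that case, inactivate rmlC, wecDE and vioAB where present. They drain TDP-4-keto-6-deoxy-D-glucose, the desosamine precursor. Preserve rmlA and rmlB, which supply it. This is likely to be the largest single improvement, possibly tenfold or more.

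3. Make the assay span about 0.5 to 30 times the parent titre, or up to 100 times for combined changes. Inject the usual dilution and further tenfold and hundredfold dilutions.

4. Try additional sugar gene copies in the deletion host, such as a plasmid on top of an integrated operon. Integration alone is no dependable remedy, and with the drains intact it may cost a third to a half of the titre.

5. Return to the synthase afterwards. Tune an editing thioesterase and restore native docking domains if they were replaced. Expect less than twofold from each, although these gains can stack with the others.

Compare every change with its parent in biological triplicate, choose clones by absolute YC-17 titre, and update R.

These expectations rest on narrow shake-flask evidence, and the cause of the lost output is unknown, so confirm them in the plates. Expect less if R is near one or the host already lacks the competing pathways.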